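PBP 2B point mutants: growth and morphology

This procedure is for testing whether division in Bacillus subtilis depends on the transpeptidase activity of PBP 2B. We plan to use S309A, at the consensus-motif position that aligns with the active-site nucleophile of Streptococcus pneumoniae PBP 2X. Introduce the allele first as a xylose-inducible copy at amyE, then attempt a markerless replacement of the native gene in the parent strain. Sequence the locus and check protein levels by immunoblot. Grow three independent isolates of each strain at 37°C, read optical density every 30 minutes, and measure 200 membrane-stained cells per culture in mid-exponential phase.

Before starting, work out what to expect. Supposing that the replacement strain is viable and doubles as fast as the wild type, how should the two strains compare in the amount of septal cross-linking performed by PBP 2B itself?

A cross-link begins with a pentapeptide stem on nascent peptidoglycan. The transpeptidase's active-site serine attacks the terminal D-Ala–D-Ala bond, releases one D-alanine and forms an acyl-enzyme. An amino group on a neighbouring stem then accepts the acyl group. Alanine has no hydroxyl, so removing the nucleophile stops this route at its first chemical step.

The main concern is that the residue was chosen by alignment, and the wrong serine might have been changed. For PBP 2B to retain substantial activity, either the assignment would have to be wrong or another residue would have to take over. Both are unlikely. The SXXK motif is highly conserved and readily aligned between these related enzymes, and the other conserved active-site serine is not positioned to replace the nucleophile efficiently. Loss of fluorescent penicillin labelling, with a normal immunoblot band, would confirm inactivation. Markerless replacement in the parent also leaves no second copy to supply active enzyme, and sequencing checks for retention of the wild-type allele.

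The stems that PBP 2B cannot use still have somewhere to go. They can be cross-linked by other transpeptidases, trimmed by carboxypeptidases or left uncross-linked. Meanwhile, the folded mutant protein can continue to support divisome assembly and glycan synthesis by FtsW. Optical density records the resulting biomass and cell length reflects division, but neither identifies which enzyme made a bond. Even muropeptide analysis would pool the products of different PBPs.

PBP 2B itself should therefore perform essentially no septal cross-linking in the replacement strain, compared with its normal contribution in the wild type. An unchanged doubling time would mean that other transpeptidases supply enough cross-linking for growth, while PBP 2B fulfils its non-catalytic role. Total septal cross-linking could remain near normal.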